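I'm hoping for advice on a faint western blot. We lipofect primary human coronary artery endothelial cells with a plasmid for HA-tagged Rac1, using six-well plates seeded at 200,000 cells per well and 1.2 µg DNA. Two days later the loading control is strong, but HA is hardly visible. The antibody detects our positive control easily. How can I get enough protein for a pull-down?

Most people would add more plasmid, but that pays off inconsistently because cytosolic DNA probably provokes a TBK1/IKKε-driven interferon response that suppresses expression. Go down to 500 ng per well, or 2.5 µg per million cells. Put the kinase inhibitor MRT67307 into complete medium at 5 µM just before the complexes. Rinse at 4 hours and add the inhibitor again, because brief exposure fails. Withdraw it at 24 hours and lyse at 48. Aortic cells gain roughly four- to fivefold, so check your coronary cells against an inhibitor-free well.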